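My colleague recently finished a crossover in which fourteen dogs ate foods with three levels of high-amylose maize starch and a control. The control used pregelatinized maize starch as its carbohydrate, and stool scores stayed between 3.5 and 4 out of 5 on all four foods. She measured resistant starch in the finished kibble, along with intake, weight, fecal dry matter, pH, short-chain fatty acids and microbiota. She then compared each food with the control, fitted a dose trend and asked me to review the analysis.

The control is built from digestible starch, and the dogs passed normal stools on it. That makes it a sound baseline. Trouble arises when starch is replaced with a heavy load of dextrose, around 45% of the food, which can cause diarrhea, probably osmotically. The control's high pH, depleted fatty acids and disturbed microbiota then pass for a benefit of every other diet. Neither the sugar nor the diarrhea is present here, so her comparison should go ahead.

I would finish the work in the ordinary order. First, present stool scores, dry matter, intake and weight change by diet. Results on these diets are mixed between laboratories, and this table lets anyone check tolerance directly. It is more informative than collected fecal mass.

Second, use the resistant starch measured in the finished kibble as the dose, noting that assays on ground food may not predict what enters the colon.

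Third, express fatty acids on a dry basis by dividing each wet concentration by that sample's dry matter fraction. For feces with 30% dry matter, the divisor is 0.30.

Fourth, fit diet and period with dog as a random effect. Keep the control comparisons and the dose trend, and report the remaining pairwise contrasts with adjustment for multiple testing. These show whether each increase in resistant starch adds anything.

Fifth, interpret bacterial diversity together with the dogs' condition, because a higher index alone does not establish better health.

She has no reason to drop the control or repeat the feeding. If fatty acids rise and pH falls with dose, she can read that as evidence of greater fermentation of the added starch. If the response is flat, her conclusion applies to the range she fed. I told her to write it up as planned.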